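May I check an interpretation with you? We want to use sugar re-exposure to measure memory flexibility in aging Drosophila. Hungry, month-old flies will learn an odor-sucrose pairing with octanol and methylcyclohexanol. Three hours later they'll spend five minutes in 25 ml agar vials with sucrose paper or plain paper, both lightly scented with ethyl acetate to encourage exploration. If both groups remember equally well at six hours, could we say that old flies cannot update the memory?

Your reward arrives accompanied by another cue. An addition like that can change what an animal takes from the encounter, so it may no longer be a test of the reward alone. Giving controls the same cue doesn't help if it blocks the very effect you're measuring.

The ethyl acetate is new to your flies, and pairing sucrose with a novel odor protects the original memory, even in vials. You could thus get equal scores from perfectly flexible animals and wrongly blame their age. We don't know why this effect is so particular about its conditions. It also disappears when the sugar is given in T-maze tubes, yet survives when both training and re-exposure occur in vials, so you can't predict it from similarity to training.

Keep your vials, matched to the starvation housing with 3 ml of 1% agar, and omit the scent. Use fresh ones that have never held odorant, and don't move the exposure to the maze for the sake of cleaner air. Give five minutes on dried sucrose or plain paper, then return the flies to sugar-free agar. Run young flies alongside, with at least ten reciprocal replicates per condition. You'll have evidence of an age effect if sucrose in unscented vials lowers the young flies' score reliably more than that of the old ones.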